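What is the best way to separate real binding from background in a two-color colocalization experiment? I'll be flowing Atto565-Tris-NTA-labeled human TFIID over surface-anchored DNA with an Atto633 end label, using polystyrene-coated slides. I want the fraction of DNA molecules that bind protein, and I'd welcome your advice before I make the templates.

The usual first move is to subtract protein counts from places without DNA. Keep that for surface sticking, but it cannot correct for Atto633 itself, which seems to attract this labeled TFIID right at the DNA's position.

Take the dye off once it has shown you where the templates are. Give the fluorescent primer a restriction site that appears nowhere else in the product, and anchor through the other primer. Map the molecules, digest them in place, and wash. Then flow in TFIID and calculate the bound fraction from your original map.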